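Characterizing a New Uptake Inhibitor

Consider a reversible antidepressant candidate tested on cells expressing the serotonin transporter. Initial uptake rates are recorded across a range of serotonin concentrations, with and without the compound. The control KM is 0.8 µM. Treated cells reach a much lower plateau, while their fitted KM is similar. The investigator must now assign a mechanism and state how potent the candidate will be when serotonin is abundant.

These observations do not establish constant potency. Serotonin shifts the transporter toward its inward-facing conformation, and an inhibitor preferring that conformation may become about three times as potent, although this figure rests on limited evidence. The accompanying decline in KM is easily lost in fitting error.

Before naming a mechanism, determine IC50 in parallel at 0.04, 0.8 and 4 µM serotonin, using linear uptake and matched preincubation. Calculate IC50(lowest substrate)/IC50(highest substrate). A confidence interval entirely above 1 indicates an uncompetitive component, whereas a tight interval around 1 supports pure noncompetitive inhibition.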